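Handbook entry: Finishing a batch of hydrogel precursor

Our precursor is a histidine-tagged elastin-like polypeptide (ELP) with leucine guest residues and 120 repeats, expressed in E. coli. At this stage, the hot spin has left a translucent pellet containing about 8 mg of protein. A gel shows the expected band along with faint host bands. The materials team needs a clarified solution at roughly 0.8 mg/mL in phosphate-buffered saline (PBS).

Use ordinary cold resuspension. ELPs that stay aggregated well below their assembly temperature are mainly short, hydrophobic ones, such as leucine constructs of about 20 repeats, particularly above roughly 0.4 mg/mL. Those need minimal warm time and bath sonication on ice before the cold spin. Our precursor has 120 repeats, and leucine chains of that length redissolve on cooling, so it needs neither sonication nor extra dilution.

1. Remove the warm supernatant and put the tube on ice. The liquid carries soluble contaminants, and cooling begins to reverse the ELP's aggregation.
2. Add 10 mL of ice-cold PBS. For 8 mg of protein, this gives the requested concentration without a later concentration step.
3. Mix gently in the cold until the translucent material has dissolved. Mixing brings fresh buffer to the pellet, while a gentle hand avoids foam.
4. Spin in a prechilled rotor. The dissolved ELP stays in the liquid and insoluble contaminants sediment. A warm rotor could make the product aggregate again.
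5. Transfer the supernatant to a chilled tube. Keep it on ice, because room temperature can be above the transition temperature of a hydrophobic ELP.
6. Run matching proportions of supernatant and pellet on the routine purity gel before discarding anything. Experience with redissolution differs between labs, so confirm that your product is mainly in the supernatant.
7. Measure the concentration while the sample is cold, then label it for the materials team. The starting mass was an estimate that included some host protein, so they need the final value.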